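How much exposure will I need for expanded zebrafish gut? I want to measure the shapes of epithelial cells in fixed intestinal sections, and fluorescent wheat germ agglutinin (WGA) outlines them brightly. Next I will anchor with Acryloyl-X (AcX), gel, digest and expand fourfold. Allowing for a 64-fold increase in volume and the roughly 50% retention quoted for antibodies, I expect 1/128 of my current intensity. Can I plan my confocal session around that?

That estimate could leave you with much dimmer gels than you planned for. Intensity scales as R/E³, where R is the retained fraction and E is linear expansion, and the antibody value of R does not apply. AcX anchors amines. WGA has few lysines, so much of it apparently washes out, however bright the stain.

Give the pattern its own anchors, using these unvalidated starting amounts:

1. Permeabilize mildly, stain overnight with biotinylated WGA at 5–20 µg/mL, and wash.
2. Before gelation, apply acrylamide-modified streptavidin at 10–20 µg/mL overnight, and wash. It copolymerizes with the gel, preserving the outlines even if WGA leaves. Avoid free biotin.
3. Treat with AcX, gel, digest and wash out the protease.
4. Add a biotin-coupled fluorophore at 1 µM overnight, wash and expand.

This has worked in mouse brain, but the evidence for loss is qualitative and results vary between labs. Check it in gut beside a directly labeled section and one without WGA, which reveals endogenous biotin and nonspecific binding. Choose exposures from that expanded pilot.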